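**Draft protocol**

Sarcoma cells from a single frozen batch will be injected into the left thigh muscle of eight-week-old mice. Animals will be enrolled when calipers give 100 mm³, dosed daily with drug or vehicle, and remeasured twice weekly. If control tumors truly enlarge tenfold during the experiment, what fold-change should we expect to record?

**Comments**

Variation between cell stocks is the usual concern, but one batch covers that.

The starting measurement, however, gathers up more than its target. An unselective total overstates any one ingredient, and the scarcer the ingredient, the worse the error. Weighing a calcium precipitate of seaweed extract inflates alginate yield in this way, because other substances settle with it.

Thigh muscle would be the unwanted ingredient here. I suspect that you will record well under tenfold, and could mistake a vigorous model for a sluggish one.

In the mouse cheek, even duplicated, blinded readings near 100 mm³ can represent almost no tumor, making them unfit for enrollment or ratios. The size of any error in the thigh needs checking.

1. Measure uninjected thighs blind, and compare calipers with MRI or ultrasound in several injected mice.
2. If muscle contributes much of the reading, enroll and stratify by imaged volume, well above rescan error.
3. Calculate fold-change only between images.
4. If imaging is unavailable, randomize on a predetermined day, omit fold-change and compare later absolute sizes.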